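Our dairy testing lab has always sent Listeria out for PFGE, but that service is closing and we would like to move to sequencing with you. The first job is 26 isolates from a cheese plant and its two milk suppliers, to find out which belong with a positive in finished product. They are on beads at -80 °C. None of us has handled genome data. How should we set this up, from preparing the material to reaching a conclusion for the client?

I'd use Illumina sequencing with cgMLST, which compares about 1,700 genes, and have the analysis included so you needn't handle genome data.

- Streak each bead onto blood agar for 24 to 48 hours at 37 °C, subculture one colony and confirm L. monocytogenes.
- Agree shipping first, normally slopes as UN3373. Alternatively, extract DNA with lysozyme pretreatment, typically 30 µL at 20 ng/µL.
- Include the product isolate, with sources, dates and any pulsotypes for all 26.
- Request 50x coverage, a distance table, a rooted neighbour-joining tree including similar genomes from unconnected sources, and written interpretation.

Isolates within about seven alleles of the product, sometimes up to 15, are candidates, but unconnected Listeria can be equally close. Before calling a match, check that they share the product's branch, apart from the unconnected genomes, and have whole-genome SNP analysis confirm it. Report matches alongside delivery and production records, since genomes alone cannot show direction. Keep the beads, as old PFGE patterns aren't directly comparable.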